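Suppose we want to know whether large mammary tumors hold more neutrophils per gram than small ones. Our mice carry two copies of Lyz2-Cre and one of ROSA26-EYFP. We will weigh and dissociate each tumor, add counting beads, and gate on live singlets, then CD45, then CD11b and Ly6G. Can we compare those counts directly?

A flow count comes from whichever cells pass your gates. Include YFP, and labeling matters. In one mammary model with stabilized β-catenin, this reporter marks about a fifth of tumor neutrophils, below their share in lung, and half of tumor monocytes and macrophages, versus almost all alveolar macrophages. Labs get different results, so you would measure your own before gating that way.

But look at our gates. Antibodies define the population, and a neutrophil counts whether it glows or not. We calculate cells per gram and compare the tumors as planned.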